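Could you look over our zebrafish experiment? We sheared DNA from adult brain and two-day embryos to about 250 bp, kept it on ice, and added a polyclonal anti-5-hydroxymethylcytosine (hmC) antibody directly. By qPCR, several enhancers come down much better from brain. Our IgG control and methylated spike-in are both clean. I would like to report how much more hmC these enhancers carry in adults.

Reporting the recovery ratio as an hmC ratio could mistake a change on the opposite strand for a change in hmC. Your fragments stayed double-stranded, so each CpG hmC faced plain C, methylcytosine (mC) or another hmC. An antibody can bind hmC/mC and hmC/hmC yet barely bind hmC/C, even at high concentration. Embryos with more hmC/C would then look falsely depleted. Your spike-in cannot exclude this, since mC can help recognition without being bound itself.

Repeat the pull-down on separated strands. Heat the fragments at 95°C for 10 minutes, chill them quickly on ice, and immunoprecipitate alongside IgG. Compare percent input between stages. You lose the pairing information, but your question does not need it.

The evidence for this bias comes from one polyclonal on short probes, so test your lot before interpreting the old data. Titrate it in gel shifts against otherwise identical hmC/C, hmC/mC and mC/mC duplexes, calculating shifted/(shifted + free). Stronger binding to hmC/mC than hmC/C, with little to mC/mC, shows that the partner matters.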